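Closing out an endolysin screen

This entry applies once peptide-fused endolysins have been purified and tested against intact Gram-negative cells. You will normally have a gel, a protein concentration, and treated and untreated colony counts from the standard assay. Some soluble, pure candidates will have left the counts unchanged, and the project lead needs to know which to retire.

1. Retest negatives in both Tris and HEPES (20 mM), each at pH 7.4 and 8.0. Even salt-free Tris at pH 7.4 can conceal logs of killing that another buffer or higher pH reveals. Neither buffer is established as generally better.
2. Neutralize and plate after 0, 1, 3, 6 and 12 hours, because killing may take hours.
3. Compute log10(control CFU/treated CFU) against storage-buffer controls matched for buffer, pH and time. Exclude conditions where controls die, since they cannot isolate the enzyme's effect.
4. Retire candidates that stay negative throughout, listing the conditions tested.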